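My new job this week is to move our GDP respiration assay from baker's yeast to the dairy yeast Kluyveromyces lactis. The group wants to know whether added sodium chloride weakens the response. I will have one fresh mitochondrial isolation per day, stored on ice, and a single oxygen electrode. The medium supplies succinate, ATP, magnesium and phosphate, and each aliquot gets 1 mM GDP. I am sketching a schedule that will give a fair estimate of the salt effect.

The natural first move is to randomize salt and control runs and average everything. That handles slow aging, but it cannot cancel a single exceptional trace within a preparation. In baker's yeast, GDP can more than double respiration in the first aliquot, yet add only about a quarter in later ones for hours. If that happens here, a control in slot one would make harmless salt look inhibitory.

The evidence covers one strain from one laboratory, so I cannot assume that K. lactis shares either the pattern or its size. My schedule has to find out.

I will open each day with an untreated GDP trace, designated for separate reporting, and note every run's time since isolation. Some 15–30 minutes later I will start repeating controls, subtracting each baseline from its rate after GDP. When two consecutive values agree within our repeatability, I can begin balanced salt and control runs, with replication set by the scatter. A last control will show whether the level held. If the controls never settle, I need to resolve that before estimating any salt effect.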